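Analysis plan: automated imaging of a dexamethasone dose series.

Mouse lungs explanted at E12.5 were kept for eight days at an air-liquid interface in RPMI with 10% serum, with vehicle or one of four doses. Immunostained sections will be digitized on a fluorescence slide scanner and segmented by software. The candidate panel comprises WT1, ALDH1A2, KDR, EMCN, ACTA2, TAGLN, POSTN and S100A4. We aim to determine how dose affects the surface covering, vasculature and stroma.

The usual first move would be to trace each section's perimeter and calculate the fraction positive for WT1 or ALDH1A2. We will not do this by default, because both markers can depart from their in vivo patterns in untreated cultures of this age. The software would then report poor coverage for normal explants. Merging the two channels or measuring only the air-facing edge offers no protection.

1. Before examining treated tissue, we will stain independent day-eight vehicle explants for every candidate. We expect no scorable mesothelial layer on any surface.
2. Uncultured E14.5 lung will be processed identically in the same run. Correct staining there, alongside failure in explants, will point to an effect of culture.
3. A channel will enter segmentation only if it reproducibly labels the expected structures in vehicle explants. Our first choices are EMCN for vessels, ACTA2 or TAGLN for smooth muscle, and POSTN for fibroblast matrix. KDR can be unreliable even where endothelium persists. S100A4 may serve for fibroblasts without showing its full in vivo pattern.
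4. Unless the controls validate WT1 or ALDH1A2, mesothelium will be reported as not assessable at every dose, and no coverage will be computed. Image reviewers will be told that absent, broken or misplaced signal alone is no evidence of toxicity or bad handling.
5. Should mesothelium become the primary endpoint, we will use uncultured lungs, sample from explantation onward to look for a period when the markers hold, or validate an independent lineage label.
6. The finished pipeline will be run on blinded controls. If it flags them as abnormal, we will revise the rule or remove the marker before fitting dose effects.

These expectations rest on limited, qualitative evidence, so our own controls will decide. Failed staining will not be taken to show that mesothelial cells have died or changed identity.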